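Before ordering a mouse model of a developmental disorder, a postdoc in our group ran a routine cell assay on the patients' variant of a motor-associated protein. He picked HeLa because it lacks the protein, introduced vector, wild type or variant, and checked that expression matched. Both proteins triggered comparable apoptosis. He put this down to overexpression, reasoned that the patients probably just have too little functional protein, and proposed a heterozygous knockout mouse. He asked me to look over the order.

The order should wait, because this assay has not excluded a toxic gain of function, which a knockout would fail to model. HeLa may carry a paralog that duplicates the missing protein's work. Wild type added to that background may kill through surplus activity, while the variant kills for a reason of its own. The decisive check is whether the two separate once the paralog is removed.

I would ask him to list paralogs that overlap in function with the protein or bind it, and to measure them in his cells and, if available, the affected cell type. If none is appreciably expressed in HeLa, knockdown is unnecessary. An abundant one calls for six conditions, with each of his three plasmids under both control and paralog siRNA.

He can start by seeding at roughly 70% confluence and applying 7.5 nM siRNA with RNAiMAX the following day. Plasmids go in 24 hours later, at 1 µg/mL with Lipofectamine 2000, for an overnight incubation followed by 24 hours of recovery. The knockdown must leave vector cells healthy, as they will be short of both proteins.

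At harvest he should assay viability and caspase activation, using sister wells to confirm knockdown and equal construct levels. Each value gets divided by the vector value for its siRNA. The construct-by-siRNA interaction across independent repeats then tests whether the gap has changed, and a second siRNA guards against off-target effects.

Should wild type fall to baseline while the variant keeps killing, a knock-in of the variant becomes the better mouse. Should both keep killing, he needs to examine depletion and titrate expression before interpreting anything.

This kind of masking has been shown only narrowly, and its mechanism is unsettled. Before paying for animals, he should compare patient-derived cells with corrected controls and see whether reducing the variant restores their health.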